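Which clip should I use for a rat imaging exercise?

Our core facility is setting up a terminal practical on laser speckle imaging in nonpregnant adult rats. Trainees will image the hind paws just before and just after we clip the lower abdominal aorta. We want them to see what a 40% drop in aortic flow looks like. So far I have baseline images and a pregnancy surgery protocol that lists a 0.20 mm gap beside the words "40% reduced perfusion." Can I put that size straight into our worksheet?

Figures like that can come from measuring pressure below a clip, or tissue flow days after surgery, when the circulation has probably compensated. Neither tells you what passes through the aorta in the first minutes. In a pregnant rat, expect even 0.23 mm to stop roughly 85% of that flow, with 0.20 mm at least as severe. Your trainees would probably be looking at near occlusion.

Get spacers of 0.38, 0.43 and 0.48 mm, and try the middle one first. It is the suggested start for an acute loss of 35–40%, although the supporting calibration is old and your animals may differ.

Before the course, seat a transit-time flow probe downstream of the clip position and above the iliac bifurcation. Keep anesthesia level, collect ten minutes of baseline, apply the clip, and collect five more. Each rat's percentage drop is 100 × (1 − flow with clip / baseline flow). Go a little wider if you overshoot and a little tighter if you undershoot, since flow does not change in proportion to gap. Put the verified size in the worksheet, along with the body weights and clip design it applies to.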